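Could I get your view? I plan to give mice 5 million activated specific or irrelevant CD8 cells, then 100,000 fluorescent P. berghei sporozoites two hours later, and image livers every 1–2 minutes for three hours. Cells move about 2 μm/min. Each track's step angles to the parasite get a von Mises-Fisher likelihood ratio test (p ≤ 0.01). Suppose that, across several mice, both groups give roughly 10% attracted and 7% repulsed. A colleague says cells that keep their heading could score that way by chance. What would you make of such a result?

At first sight, it looks as though a minority of cells sense the parasite, whatever their specificity. At p ≤ 0.01, chance should flag only about 1% of tracks in total, and you'd have 17%.

But that 1% assumes each step is an independent draw of direction. Your cells move only about 2–4 μm between frames, less than a cell length, and T cells commonly hold a heading for several minutes, especially along sinusoids. For a cell tens of microns from the parasite, the bearing to it barely changes over those steps. One chance run towards it is then counted as several independent votes for attraction, and a run away as several for repulsion. That could readily inflate the false positives many times over.

Does the irrelevant group rescue it? Those cells keep their heading too, so they share the artefact. Similar percentages in both groups, with nearly as many repulsed as attracted, are much what I'd expect from persistence alone. Adding mice would just reproduce the error.

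I'd rerun the test on the same tracks against sham parasite positions at comparable distances, or on simulated unbiased walks with your measured turning angles, track lengths and starting positions. Then compare the real and null fractions mouse by mouse. Only an excess over that baseline would suggest guidance.

So the chance explanation stands until you beat it. These numbers wouldn't establish attraction or repulsion, and they show no sign of an antigen-specific difference.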